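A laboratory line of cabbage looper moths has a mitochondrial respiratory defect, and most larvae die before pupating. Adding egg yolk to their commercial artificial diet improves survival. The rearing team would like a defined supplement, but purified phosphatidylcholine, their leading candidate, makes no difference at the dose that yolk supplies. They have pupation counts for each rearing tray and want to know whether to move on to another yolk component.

Retest phosphatidylcholine with and without the diet's preservative before replacing it. Check the label for methylparaben (nipagin), an antifungal common in fly and caterpillar diets that can harm mitochondria.

The reason follows from what a pupation count contains. The observed gain is the supplement's help, minus its own harm, minus any extra harm from combining it with nipagin. Subtracting an unsupplemented control removes only nipagin's separate effect. The combined harm remains and can erase the whole gain, even if yolk escapes it and rescues on the same diet.

To isolate that term, prepare diet with and without nipagin. On each, give mutant and healthy larvae no supplement, phosphatidylcholine or yolk at unchanged doses. Start with five fresh trays of 25 hatchlings per condition, and record mold.

For each diet, subtract unsupplemented from supplemented survival. Masking is the benefit without nipagin minus the benefit with it, with uncertainty estimated across trays. Losses among supplemented healthy larvae suggest that the preparation does harm.

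The evidence comes from one fly mutant, so only this check will show whether it applies to moths.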